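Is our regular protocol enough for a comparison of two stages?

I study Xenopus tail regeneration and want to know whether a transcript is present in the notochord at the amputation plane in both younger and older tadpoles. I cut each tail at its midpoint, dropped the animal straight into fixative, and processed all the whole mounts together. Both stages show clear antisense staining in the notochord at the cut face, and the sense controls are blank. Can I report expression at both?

Running every tail through one ordinary protocol is the usual choice, and it can mislead when some notochords are open and others are sealed. Wound epithelium covers a stump within a day, restricting reagent entry, so healed or intact tails can look negative despite containing the RNA. That kind of comparison needs conditions established on the healed specimens.

Your animals all went straight from the blade into fixative. None had time to heal, and you are scoring the exposed end of the notochord in both groups. Your regular protocol is suitable, and you can report the transcript at the amputation plane at both stages.

Photograph representative tails with their sense controls, record how many animals stained at each stage, and state in the legend that fixation immediately followed cutting. Keep the claim to the region you examined. You have no need to repeat the experiment with longer protease treatment, longer washes or a full day of colour development, which could simply saturate a signal you can already read.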